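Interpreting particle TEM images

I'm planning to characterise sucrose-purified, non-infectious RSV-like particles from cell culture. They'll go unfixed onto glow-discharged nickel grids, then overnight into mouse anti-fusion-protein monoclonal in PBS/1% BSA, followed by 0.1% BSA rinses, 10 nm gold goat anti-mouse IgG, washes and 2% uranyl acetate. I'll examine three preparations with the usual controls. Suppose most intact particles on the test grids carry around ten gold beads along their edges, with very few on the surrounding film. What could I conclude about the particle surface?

Gold marks places where the primary antibody has bound and the secondary conjugate can reach it. Because whole particles are labelled without permeabilisation, and before staining and drying, an intact membrane should restrict both reagents to the outside.

One possible complication is that unfixed particles could deteriorate overnight and expose internal material. To explain this result, however, most would need openings large enough to admit antibody-coated 10 nm gold while still appearing intact. That is unlikely, and labelling along the edges fits an ordinary external epitope. The long incubation could allow some F to refold or cluster, but neither would create F where none existed.

Nonspecific sticking is another possibility. The nearly bare film argues against general background, although it cannot alone exclude sticking to membranes. The usual controls, such as an irrelevant primary, omission of the primary and F-negative material, address that. Provided these are essentially blank, around ten beads on most particles is well beyond incidental binding.

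Cell-derived vesicles can also carry F and co-purify through sucrose. They may contribute to the population, so gold alone does not establish how each particle assembled. This has little bearing on whether the particles examined display F.

The supported conclusion is that most intact particles carry fusion protein on their outer surface, with this monoclonal's epitope accessible to antibody. Agreement across the three preparations would show that this is a reproducible feature. Ten beads does not mean ten F trimers, since labelling is incomplete, the gold is bulky and several secondaries can bind one primary. The images also do not establish fusion activity, or a prefusion conformation unless the monoclonal is specific for that form.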